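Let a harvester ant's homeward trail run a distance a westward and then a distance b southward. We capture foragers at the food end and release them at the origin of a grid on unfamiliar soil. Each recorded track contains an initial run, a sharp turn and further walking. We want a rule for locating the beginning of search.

Classify the turn by the direction that follows it. An ant can switch legs without trail odour or known views at (−fa, 0), where f is roughly 0.4–0.8, so falling short cannot exclude retracing.

From there, retracing predicts south, direct homing predicts the vector (−(1−f)a, −b), and search predicts scatter. Averaging n unit heading vectors gives a length r, near zero under scatter. Therefore apply Rayleigh's test, Z = nr², and, if significant, compare the mean heading's 95% confidence interval with both directions. Switching is documented in just one species, so let your own headings decide.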